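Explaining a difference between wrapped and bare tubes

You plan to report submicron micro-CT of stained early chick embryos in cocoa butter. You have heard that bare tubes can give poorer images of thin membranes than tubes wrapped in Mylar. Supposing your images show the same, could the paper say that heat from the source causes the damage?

Give heat as the probable explanation. Aluminised film reflects radiant heat, which can move and deform tissue. It also filters the X-ray beam, which could account for part of the improvement in signal and sharpness. Adding the film changes both at once, so a better image does not separate them.

Build the report as follows.

1. Record heart shape by confocal microscopy before micro-CT preparation. This gives you a reference that staining and embedding have not altered.

2. Mount the embryos in cocoa butter in 4 mm straws, and add three layers of aluminised Mylar, about 120 μm in total. Set the exposure with the wrap on. Report the voltage and any other filtration.

3. Apply reference-scan drift correction throughout. Explain that it realigns whole images and leaves changes of shape uncorrected. If you resolve the endocardium, credit the wrap and correction together.

4. Scan one spare wrapped and then bare, and another in the opposite order, at identical settings. Otherwise the wrap's effect is confused with that of having been scanned already.

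5. Base the comparison mainly on sharpness and signal, since collapse may last into the second scan. If wrapped wins twice, report the benefit plainly and keep the wrap. If the second scan is always poorer, say that cumulative damage could be hiding a benefit. If bare is equally good both ways, drop the wrap.

6. Describe the remaining shrinkage and lumen collapse separately. These occur even with wrapping, possibly from the stain's high osmolarity or another preparation step.

7. Confine the claim to the tissue, mount and scan conditions you used.

If the comparison favours wrapping, write: "Wrapping improved the sharpness and signal of thin layers, probably by reflecting radiant heat from the source, although X-ray filtering by the film may also have contributed."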